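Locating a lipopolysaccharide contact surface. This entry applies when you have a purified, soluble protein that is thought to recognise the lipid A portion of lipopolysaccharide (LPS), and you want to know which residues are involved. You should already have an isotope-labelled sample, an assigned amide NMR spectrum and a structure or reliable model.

1. **Start with smooth LPS, even if only lipid A binds.** Rough LPS is smaller and more uniform, but it can disperse so poorly that a real binder looks inactive, even in detergent. The hydrophilic O-antigen of smooth LPS improves dispersal without having to touch the protein. This choice matters most.

2. **Use material free of protein, nucleic acid and capsular polysaccharide.** Contaminants could cause changes of their own.

3. **Match the buffers and omit detergent.** Mismatches also move peaks. Try 50 mM phosphate, pH 8, with 150 mM NaCl, at 25–45 °C as stability allows. For dimers and larger assemblies, consider deuteration, TROSY and methyl labelling to improve signals.

4. **Record a reference, then add about 0.1 mg/mL LPS.** Work by mass because chain lengths vary.

5. **Divide each intensity by its reference before adding more.** Some proteins lose whole domains from the spectrum at 0.2–0.5 mg/mL, probably by binding slowly tumbling micelles. That identifies only a domain, and lower doses may not recover shifts.

6. **If intensities hold, continue to about 0.8 mg/mL.** Extend towards 2 mg/mL for weak shifts. Expect no saturation and fit no Kd, because total LPS overstates accessible ligand.

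7. **Calculate √(ΔδH² + (0.14ΔδN)²) for each amide.** Flag values above twice the standard deviation of the shifts, which may be only 0.02 ppm. List vanished peaks separately.

8. **Look for clustered amides and methyls on the whole oligomer.** Sites can span subunits. A cluster gives a region, not a pose.

9. **If possible, add unlabelled protein to carbon-13-labelled LPS.** A new upfield acyl methyl signal with unchanged O-antigen signals supports lipid A binding and docking without the O-antigen.

This guidance rests on one E. coli transport system and one laboratory-purified serotype. Commercial preparations may behave differently, so repeat the intensity check with each.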